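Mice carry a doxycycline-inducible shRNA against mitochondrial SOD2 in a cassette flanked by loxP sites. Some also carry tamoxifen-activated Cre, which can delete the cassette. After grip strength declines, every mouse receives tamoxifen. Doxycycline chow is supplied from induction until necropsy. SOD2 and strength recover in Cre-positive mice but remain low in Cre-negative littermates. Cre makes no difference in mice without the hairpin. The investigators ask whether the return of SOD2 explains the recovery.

**1. When is recovery from an inducible knockdown hard to attribute to the protein?**

Trouble arises when knockdown is ended by stopping doxycycline. The drug inhibits mitochondrial translation and may harm deficient animals selectively, so its removal can mimic rescue despite normal controls. The remedy is to supply an shRNA-resistant transgene at near-normal levels under continued drug, keeping withdrawal for comparison. Support for this sensitivity is limited and inconsistent across labs, so anyone relying on withdrawal should test the drug in animals made deficient differently.

**2. Does that difficulty apply to these mice?**

It does not, because they all ate doxycycline until necropsy. Any burden from the drug was never lifted. Both groups also received tamoxifen, and Cre alone had no effect. An additional rescue vector is unnecessary.

**3. How should the investigators proceed?**

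They should make the ordinary comparison, modeling grip strength by Cre status, time and their interaction, with mouse as a random effect. Greater improvement in Cre-positive animals, together with the protein measurements, supports rescue by SOD2.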